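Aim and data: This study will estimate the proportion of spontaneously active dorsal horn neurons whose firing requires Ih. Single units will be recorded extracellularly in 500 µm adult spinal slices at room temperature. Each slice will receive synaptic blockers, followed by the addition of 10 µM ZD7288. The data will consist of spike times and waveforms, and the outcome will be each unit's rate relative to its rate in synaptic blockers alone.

We will fix the measurement window from the time course of Ih block itself. In neurons voltage-clamped at matching depth, temperature and flow, we will find when 1 − I(t)/I(baseline) settles near completion. If calibration is unavailable, we will apply ZD7288 for 90 minutes and analyze the final five, treating this sparsely supported duration as provisional. Nearly full block can take 70–90 minutes in this preparation, so a conventional 10–20 minute application could misclassify dependent neurons as resistant. Stable firing will not justify stopping sooner.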